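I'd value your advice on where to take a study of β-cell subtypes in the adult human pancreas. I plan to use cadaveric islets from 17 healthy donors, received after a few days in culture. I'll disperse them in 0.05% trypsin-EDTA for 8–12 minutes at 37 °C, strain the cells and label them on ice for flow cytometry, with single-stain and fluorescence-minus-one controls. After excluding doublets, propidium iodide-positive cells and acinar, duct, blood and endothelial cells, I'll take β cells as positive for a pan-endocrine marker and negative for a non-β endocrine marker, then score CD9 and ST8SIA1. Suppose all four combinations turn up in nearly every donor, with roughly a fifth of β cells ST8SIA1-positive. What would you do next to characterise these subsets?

Before we attach biology to four quadrants, let's ask what else could fill them. Trypsin can clip surface epitopes, and fluorescence-minus-one controls would not reveal that. But to invent these subsets, a brief, mild digestion would have to strip each antigen from some β cells while sparing others, in nearly every donor. Shifted intensities and percentages are more plausible than wholly manufactured populations. A few days in culture could likewise alter proportions, so we should treat one fifth as an estimate for cultured islets.

We have also defined β cells partly by exclusion. Could a subset be other endocrine cells leaking through the gate? A few percent contamination could not explain a fifth of the cells, although it could matter in the smallest quadrant. We can settle that as part of characterising the sorted cells, so neither concern is a reason to hold back.

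Our next step is therefore to sort all four populations from each donor and ask whether they are true β cells that differ in expression and function. We would stain an aliquot for C-peptide, glucagon and somatostatin, then run RNA sequencing with comparisons paired within donors. We expect a shared β-cell programme, including INS, PDX1 and NKX6-1, with a smaller set of genes distinguishing the subsets. Because isolated β cells secrete poorly, we would reaggregate equal numbers, allow recovery, and measure basal and glucose-stimulated insulin release alongside insulin content. Restaining some of those cells would show whether the marker states persist. In parallel, we would stain pancreas sections for insulin, CD9 and ST8SIA1 to locate the subsets in tissue that has never been cultured or dispersed. With that healthy baseline established, we could ask whether their proportions or secretory behaviour change in type 2 diabetes.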